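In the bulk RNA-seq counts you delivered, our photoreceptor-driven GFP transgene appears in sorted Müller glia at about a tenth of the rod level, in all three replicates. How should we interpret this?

Most likely this is rod RNA carried into the Müller glia fraction, so I wouldn't interpret it as glial expression yet. Müller processes wrap around photoreceptors, and rod fragments stay attached through dissociation. That happens in every prep, so agreement between replicates doesn't rule it out.

The quickest check uses the counts you already have. For each replicate, calculate the glia to rod ratio of normalised counts for Rho, Gnat1, Pde6b and Nrl, and compare it with GFP.

1. If the rod genes are also near a tenth, carryover explains it. For the next sort, use a positive Müller marker, tight singlet gates and a viability dye, and exclude GFP-bright or CD73-positive events. DNase during dissociation and an extra wash reduce clumps and debris.

2. If GFP clearly exceeds the rod genes, the transgene may really be active in glia, since short promoters and insertion sites can alter specificity. A second founder line would help separate those two causes. Avoid excluding GFP-positive cells when testing this. Another possibility is antisense RNA from the insertion, which makes no GFP protein but looks the same in unstranded counts and ordinary qPCR. Check read direction if the library is stranded, or use strand-specific RT-qPCR with a no-primer control for self-priming.

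3. If GFP is in excess but reads also cover the promoter or both strands of a stranded library, suspect genomic DNA from a multicopy insertion. Confirm with no-RT qPCR on leftover RNA, and treat with DNase.

Index hopping is usually far too low to give ten percent.

For an independent answer, run RNAscope for the GFP sense transcript on retinal sections with SOX9 or glutamine synthetase staining and a transgene-negative control. Score Müller cell bodies in the inner nuclear layer, because their outer processes are too close to rods to resolve.

If it is carryover, the data remain useful, but other rod transcripts will be inflated too. Flag rod-enriched genes and check that contamination is similar between groups before trusting any differential expression.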